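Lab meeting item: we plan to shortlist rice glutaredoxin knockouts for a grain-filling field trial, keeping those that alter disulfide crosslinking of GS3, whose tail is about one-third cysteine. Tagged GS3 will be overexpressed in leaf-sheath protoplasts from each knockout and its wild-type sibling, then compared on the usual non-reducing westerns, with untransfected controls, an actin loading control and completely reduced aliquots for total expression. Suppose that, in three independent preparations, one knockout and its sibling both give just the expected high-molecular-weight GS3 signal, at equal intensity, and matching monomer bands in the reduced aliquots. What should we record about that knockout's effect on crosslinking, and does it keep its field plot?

We have good grounds to trust the signal itself. Untransfected controls establish that it is tagged GS3, actin checks loading, and the matching reduced aliquots exclude a difference in total expression. Three preparations make a chance match unlikely.

To record no effect, we would also need a change in crosslinking to change that signal. With a tail that is one-third cysteine, each GS3 molecule can be joined to its neighbours by many disulfides. Once it has enough to stay in a large complex, extra bonds need not alter its migration in the poorly resolving top of a gel, and the antibody counts tags regardless of how many bonds surround them. The knockout could thus double the crosslinks per molecule and give us the same blot.

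Could a change show up elsewhere in the lane? We would normally look for depletion of monomer or small oligomers, but the sibling already has none. Losing a glutaredoxin would most simply increase oxidation, which is the direction in which our readout has no room to move. Overexpression, or oxidation of free thiols during lysis, could be driving both samples to that ceiling. The fully reduced aliquots cannot help, because they erase any difference in bonding. We have compared the two endpoints, where lightly and heavily crosslinked complexes look alike.

Between those endpoints they should differ, since more heavily linked complexes should need more reduction to release monomer. We should therefore block free thiols with N-ethylmaleimide at harvest, remove the excess, and run both genotypes through a graded DTT series, comparing the fraction released at each step.

For now we record “GS3 forms disulfide-linked complexes in both genotypes; effect on extent of crosslinking unresolved,” and the knockout keeps its plot pending that titration. Dropping it on these blots carries a substantial risk of discarding just the kind of line we want.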